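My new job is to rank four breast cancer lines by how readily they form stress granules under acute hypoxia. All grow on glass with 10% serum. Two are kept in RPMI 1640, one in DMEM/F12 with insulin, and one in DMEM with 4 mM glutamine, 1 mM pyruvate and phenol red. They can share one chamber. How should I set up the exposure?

Sharing a chamber equalises the gas, but each line would bring its own liquid. Whenever a background ingredient restrains the response being scored, a difference between recipes can pass for a difference between cells.

Reading through these recipes, I stop at pyruvate. Standard RPMI has none, DMEM/F12 has about 0.5 mM, and our DMEM has twice that. In glioblastoma cells it can block hypoxic granule formation, perhaps through its antioxidant activity. I can't assume that breast lines behave alike, but if they do, the RPMI pair could top my ranking merely because of their feed.

So I'll plan on rinsing all four into pyruvate-free, high-glucose DMEM with glutamine and 10% serum an hour before gassing. They will get two hours below 1% oxygen, with a reflush halfway, and go straight into fixative.

To settle whether pyruvate matters, I'll first compare each line in that medium, in its usual one, and in the test medium plus 1 mM pyruvate, all with normoxic partners. If my suspicion is right, restoring pyruvate should pull the counts down.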